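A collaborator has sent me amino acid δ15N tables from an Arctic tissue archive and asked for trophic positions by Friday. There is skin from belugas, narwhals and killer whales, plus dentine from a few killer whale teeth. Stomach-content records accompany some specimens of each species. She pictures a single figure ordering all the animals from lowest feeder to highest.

That single figure worries me. The textbook glutamic acid–phenylalanine calculation reads low in whales, whose spacing increases less with each level than it assumes. My best candidate is the proline version, TP = 1 + (Pro − Phe − 3.1)/4.5, which behaves sensibly in skin from Norwegian killer whales. However, support from other labs is patchy. It may overshoot in belugas or reverse diet groups in dentine, so a combined ranking could be quite wrong.

I'll split the archive by species, population and tissue, and exclude unreliable small peaks. For each subset, I'll derive an expected TP from the stomach records by adding one to the diet-weighted prey mean, then see whether proline comes close. Subsets that miss widely, or have no diet records, get flagged as unsupported. The rest get separate panels, with a warning that absolute values are uncertain by around one and a half levels.

I can't count on threonine to rescue the skin results. If she wants subtler distinctions within a population, I'll cluster its skin profiles across multiple amino acids and interpret the groups using specimens of known diet.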